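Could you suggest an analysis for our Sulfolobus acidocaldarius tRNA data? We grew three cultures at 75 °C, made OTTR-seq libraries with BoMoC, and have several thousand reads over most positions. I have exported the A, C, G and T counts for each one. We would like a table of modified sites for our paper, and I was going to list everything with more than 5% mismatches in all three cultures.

The main change I would make is to **require more than 10% at reference G and C, keeping 5% for A and U**. Background at G and C frequently tops 5%, and those bases dominate your tRNAs. The errors are systematic, so they will recur in all three cultures.

Start by setting precursor reads aside. At each position, record mismatches k and depth n. Let t be the upper quartile of k/n among positions sharing that reference base. Compute p = BetaCDF(t; k + 1, n − k + 1), then correct by Benjamini–Hochberg.

Your high-confidence table should contain sites that meet both adjusted p < 0.05 and the appropriate rate cutoff. You need both because thousands of reads make even noisy unmodified sites significant. Put the remaining significant sites in a moderate-confidence supplement.

Next, use well-mapped tRNAs to recognize and remove shadows beside strong signals or within repeats. Spare real neighbors such as m¹I57 and m¹A58.

Finally, because these cutoffs are rules of thumb, confirm that you recover m¹G37 and plot each base's rates logarithmically. Raise any cutoff that much of the background crosses.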